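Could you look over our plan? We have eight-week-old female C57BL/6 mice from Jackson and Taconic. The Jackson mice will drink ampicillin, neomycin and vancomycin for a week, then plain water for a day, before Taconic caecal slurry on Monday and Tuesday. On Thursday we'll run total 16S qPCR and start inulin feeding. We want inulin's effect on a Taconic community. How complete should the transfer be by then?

Your only readout asks whether something is there, although the experiment depends on what it has become. Whenever success takes further steps, an early sign tends to flatter it. Stem cell workers meet this with pancreatic progenitors, which can carry both standard identity markers and still yield few insulin-making cells.

Your reassuring marker is the 16S total. I expect it to look normal on Thursday, with the transfer still incomplete. You could then mistake the late arrival of donor organisms for an effect of inulin.

Load returns about four days after antibiotics even in mice given nothing, while gavage, caecal or faecal, takes six or seven days to produce a donor-like community. Co-housing takes about one, possibly because recipients keep eating fresh faeces. So on Monday, put each recipient in a fresh cage with one untreated Taconic female. Keep them together for two weeks, allowing for donors sharing the inulin. Sequence on days one and three, then weekly, against both untreated colonies and antibiotics-only mice. If you later swap donors and recipients, run a pilot first: gavage can fail in reverse, and co-housing may too.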